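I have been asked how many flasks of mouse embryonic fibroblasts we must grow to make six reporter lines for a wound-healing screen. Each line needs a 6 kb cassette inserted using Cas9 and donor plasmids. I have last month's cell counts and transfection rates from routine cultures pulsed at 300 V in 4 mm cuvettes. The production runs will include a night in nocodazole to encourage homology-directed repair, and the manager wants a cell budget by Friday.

A budget scaled from last month's counts could badly overestimate the survivors. Overnight nocodazole makes fibroblasts much more sensitive to electroporation, so our usual 300 V may kill most of them.

I need survival figures for arrested cells. I will give 0.7 µg/ml for 15 hours, then try 225, 250 and 300 V, using two 10 ms square pulses 10 seconds apart. Next-day survival is live pulsed cells divided by live cells in an equally seeded, arrested, unpulsed control. I expect roughly four-fifths to survive 250 V, but will choose whichever setting leaves the most live transfected cells.

Pretreatment adds little knock-in, so I will also pulse untreated cells at 300 V with 70 µg/ml nocodazole in the cuvette, alongside matched DMSO, and plate them drug-free. That could roughly quadruple apparent knock-in. The evidence rests on one reporter line and laboratories disagree, so I will check both junctions by PCR and sequencing after about ten days. Cells required will equal correct clones wanted divided by confirmed clones per starting cell. Friday's figure must be provisional.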